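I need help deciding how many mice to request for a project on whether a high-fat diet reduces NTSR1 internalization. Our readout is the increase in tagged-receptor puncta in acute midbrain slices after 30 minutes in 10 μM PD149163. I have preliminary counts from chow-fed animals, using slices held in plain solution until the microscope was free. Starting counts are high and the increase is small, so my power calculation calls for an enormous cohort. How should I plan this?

Do not size the cohort from those counts yet. Their high starting level suggests that receptors internalized before you looked, probably in response to neurotensin released by slicing. That would shrink the response your calculation depends on. If diet affects peptide release, it could also masquerade as a trafficking difference.

First, collect new preliminary data from slices recovered and held in 1 μM SR48692. Withdraw this reversible antagonist only at the rig, acquire a baseline in warm, drug-free ACSF, and stimulate as before. Your 10 μM dose can produce a clear response even with some antagonist lingering. Keep washout time identical between diets, and avoid claims about sensitivity or speed.

Second, include slices with your old recovery, because the improvement is so far only a qualitative observation. Also confirm that counts do not climb without agonist or under continuous blockade.

Finally, subtract each slice's baseline and average within each mouse. For 80% power at a two-sided 5% level, you need roughly 16 × (SD/difference)² mice per group, using the new between-mouse SD and the smallest diet effect worth detecting.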